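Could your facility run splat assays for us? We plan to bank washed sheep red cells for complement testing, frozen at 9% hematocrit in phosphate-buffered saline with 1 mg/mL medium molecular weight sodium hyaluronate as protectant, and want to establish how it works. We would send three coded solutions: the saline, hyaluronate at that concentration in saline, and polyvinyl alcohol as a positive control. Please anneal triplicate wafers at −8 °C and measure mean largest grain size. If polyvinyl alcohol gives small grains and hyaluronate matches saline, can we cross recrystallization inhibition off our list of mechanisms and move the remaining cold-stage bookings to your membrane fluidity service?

The proposed splat assay is workable. Saline keeps liquid channels between the grains, avoiding the false positives seen in pure water, and polyvinyl alcohol will show that inhibition is detectable. Mean largest grain size could miss a slight effect, but coded triplicates should reveal a substantial one.

The harder issue is whether these wafers represent the banked material. Saline freezes near −0.55 °C, so at −8 °C its solutes are concentrated roughly fourteenfold and only about 7% remains liquid. Hyaluronate therefore reaches around 14 mg/mL, which the proposed wafers reproduce. The cells, however, start at 9% of the volume. Even after shrinking to less than half that, they would occupy roughly a third or more of the space between the grains. A dilute suspension becomes a crowded paste in precisely the channels through which water must move for ice to coarsen.

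At that concentration, hyaluronate chains overlap and could drive the crowded cells into aggregates or a weak gel. Such a network might pin grain boundaries, although the polymer alone lets water diffuse fairly freely and cells alone may be pushed aside. This combined effect is a plausible risk rather than a confident prediction, but none of the three solutions could reveal it.

The run should therefore include two more coded samples, cells at 9% hematocrit in saline with and without hyaluronate, compared for grain growth over the same anneal. A negative result from the original three would show only that hyaluronate has little activity by itself. Keep the cold-stage bookings until the added pair is read. If those also coarsen alike, recrystallization inhibition becomes unlikely enough to justify moving to membrane fluidity.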